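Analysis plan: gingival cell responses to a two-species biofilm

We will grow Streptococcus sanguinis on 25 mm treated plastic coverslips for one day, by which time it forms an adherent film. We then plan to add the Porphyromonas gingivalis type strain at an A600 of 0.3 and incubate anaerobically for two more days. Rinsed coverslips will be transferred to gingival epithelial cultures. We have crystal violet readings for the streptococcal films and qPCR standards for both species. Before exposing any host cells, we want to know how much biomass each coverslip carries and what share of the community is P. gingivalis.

The planned density of 0.3 will stand. Heavy seeding is a concern when P. gingivalis must build a biofilm alone on bare plastic. There, limited observations suggest that dense inocula can reduce or prevent biofilm formation, and 0.01 is the better start. Our cells will be joining an established streptococcal film, for which 0.3 is a working density.

1. We will pre-reduce the medium, supplemented with hemin and menadione, for at least 48 hours.
2. For each of three independent cultures, we will grow P. gingivalis anaerobically for 48 hours, wash it once in PBS and resuspend it in the reduced medium.
3. We will calculate the stock volume as 0.3 times the final volume, divided by the stock A600. A stock at 1.5 would require 0.6 mL in a total of 3 mL.
4. We will add this suspension to the day-old films and incubate anaerobically for 48 hours, gently replacing about three-quarters of the medium after the first day. Streptococcus-only and medium-only coverslips will be handled alongside them.
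5. Each coverslip will receive one gentle PBS rinse. We will stain one set with crystal violet and subtract the medium-only reading to estimate retained biomass.
6. We will extract DNA from a parallel set and convert species-specific qPCR results to genome equivalents, allowing for target copy number. The P. gingivalis share will be its count divided by the sum for both species.

We will report each culture's values along with their mean, noting that qPCR includes dead cells and extracellular DNA. We expect P. gingivalis to be a small minority, on the order of a couple of percent, so a share of that size will not be treated as failed seeding. Once retention and the presence of both species are confirmed, matched unstained coverslips will go on to the epithelial cultures.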